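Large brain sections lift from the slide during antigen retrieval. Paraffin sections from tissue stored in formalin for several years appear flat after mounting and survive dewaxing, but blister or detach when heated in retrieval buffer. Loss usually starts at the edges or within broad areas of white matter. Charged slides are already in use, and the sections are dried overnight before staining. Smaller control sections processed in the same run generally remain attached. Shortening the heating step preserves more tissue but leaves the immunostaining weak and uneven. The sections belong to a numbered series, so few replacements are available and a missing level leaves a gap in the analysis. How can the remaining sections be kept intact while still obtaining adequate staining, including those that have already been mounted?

Your best bet is gentler, longer retrieval after a proper bake. Water trapped under large sections and poor adhesion of fatty white matter are the likely causes, with boiling finishing the job.

For slides already mounted:

- Dry upright at 37°C for two days, then bake at 60°C for two hours, or overnight if the antigen tolerates it.
- Retrieve in a water bath at 70 to 80°C overnight, starting with citrate at pH 6. Tris-EDTA at pH 9 often stains better but lifts more tissue.
- Let slides cool in the buffer, and wash without agitation.
- If lifting persists, try 30 minutes in 10% neutral buffered formalin after rehydration, then rinse and retrieve. This can improve adhesion at some cost in signal.

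Recover weak staining with overnight primary incubation at 4°C and polymer detection, adding tyramide amplification if necessary. If any heat is too much, try proteinase K (10 to 20 µg/ml, 10 minutes at 37°C), or formic acid for amyloid beta.

For unmounted sections, use fresh adhesive slides and clean distilled water without gelatin, and drain thoroughly before baking.

Compare conditions on large spare sections from similarly stored tissue, since your small controls will not predict survival. Photograph each series section beforehand, and retrieve the most precious ones lying flat in separate dishes so that anything that lifts can be remounted.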